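Seeing little PFOS drain from a soil column, a hasty reader would decide that the pollutant stays in the soil. It may instead be in the sand bed underneath, caught at the boundaries between air and water in the pores.

A microscopist can likewise mistake faintly stained microbes for inactive ones. Setting them in agarose before staining brightens the background until they vanish, possibly because dye lingers in the gel. Each mistake comes from treating part of the apparatus as a bystander.

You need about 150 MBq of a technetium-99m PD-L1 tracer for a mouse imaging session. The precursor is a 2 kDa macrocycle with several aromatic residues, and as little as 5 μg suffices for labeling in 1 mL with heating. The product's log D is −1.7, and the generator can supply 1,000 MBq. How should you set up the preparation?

Only micrograms will be present, and they must touch a container. Any extensive interface offers numerous weak footholds, enough together to deplete a dilute solution.

- The labeled peptide matches the PFOS or dye.
- The vessel wall matches the drained sand or agarose.
- The syringe matches the column's outflow, receiving less than expected.
- The radioactive emptied vessel matches the glowing gel.

The most economical recipe could therefore leave you short. At 5 μg, untreated glass can keep more than 80% of such a tracer, even with excellent labeling and a negative log D. Treat that as a provisional planning figure.

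Start with silanized glass, 15 μg of peptide and the full 1,000 MBq, and use only part of the batch. That is 7.5 nmol, or about 130 GBq/μmol. The parallels cannot tell you how carrier affects imaging, but for this tracer, tumor uptake can be best around 100–300 GBq/μmol, which you should verify in your model. Before booking animals, assay the withdrawn liquid and emptied vial, and calculate usable activity as starting activity × recovery × radiochemical purity × decay factor.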